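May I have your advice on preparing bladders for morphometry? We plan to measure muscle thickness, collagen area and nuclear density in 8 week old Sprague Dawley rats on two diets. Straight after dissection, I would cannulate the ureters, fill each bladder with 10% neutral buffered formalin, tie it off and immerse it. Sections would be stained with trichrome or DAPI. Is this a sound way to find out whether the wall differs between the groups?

The usual approach is to fill the intact bladder, and it has a flaw when the fluid is detergent and the goal is decellularization. Thawed rat bladders treated that way keep more DNA and less collagen and glycosaminoglycan than those drained through a cut apex. Your fluid, however, is formalin. You are fixing the cells and matrix in place and want the nuclei to stay, so that concern doesn't apply. An opening would only prevent the even distension that makes walls comparable.

I would proceed in this order.

1. Empty each bladder promptly after dissection, blot it gently and weigh it. Keep the delay before fixation short and similar for all animals.
2. Cannulate the ureters, flush out any air and ligate the urethra.
3. In a fume hood, run in formalin from a reservoir at a fixed, modest height that rounds out the organ without overstretching it. Use the same height and filling time throughout. This deserves the most care, because wall thickness depends strongly on distension.
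4. Tie off the ureters while the pressure is still applied. Immerse the bladder in at least ten times its volume of formalin for about 24 hours, and note any specimen that leaks or collapses.
5. Once it is fixed, cut a ring from the equator, process it into paraffin and section it perpendicular to the wall. Oblique cuts overstate thickness.
6. Stain both diet groups together, using trichrome for muscle and collagen and DAPI on neighboring sections for nuclei.
7. Code the slides, measure at evenly spaced positions around each ring and average the readings to give one value per animal for each measure.

Report bladder weight and ring circumference alongside thickness, so that readers can tell a larger organ from a thicker wall. Go ahead with filling the intact bladders, at one pressure for both diets.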